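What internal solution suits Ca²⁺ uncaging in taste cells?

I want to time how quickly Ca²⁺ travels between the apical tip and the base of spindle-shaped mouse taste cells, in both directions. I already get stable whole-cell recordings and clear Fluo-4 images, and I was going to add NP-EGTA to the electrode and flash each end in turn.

For this measurement, skip the electrode altogether. Bathe the cells in NP-EGTA AM and Fluo-4 AM, rinse, and flash them intact. Try 20 µM each for 40 minutes at 37°C, going gentler if isolated adult cells suffer. Speed is the slope of distance plotted against half-rise time.

An attached pipette continually restocks a Ca²⁺-binding cage, which is probably why it can retard spread and fake a directional preference. Defined concentrations cannot compensate for that. This advice comes from hair cells, so compare patched and intact taste cells if you want to confirm it.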